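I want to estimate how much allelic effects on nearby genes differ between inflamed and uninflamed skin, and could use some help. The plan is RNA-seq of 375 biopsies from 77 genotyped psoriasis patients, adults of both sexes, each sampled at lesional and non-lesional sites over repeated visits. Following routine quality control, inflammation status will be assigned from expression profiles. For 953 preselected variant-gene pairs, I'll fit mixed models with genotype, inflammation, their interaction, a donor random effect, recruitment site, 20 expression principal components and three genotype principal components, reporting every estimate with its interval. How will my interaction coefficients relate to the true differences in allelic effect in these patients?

Each interaction coefficient should estimate the per-allele effect in inflamed skin minus that in uninflamed skin, on your normalized expression scale. Because you report all 953 preselected pairs, you also avoid the exaggeration that comes from keeping only significant interactions.

Age and sex are not explicitly in your model, and the principal components may capture them incompletely. Could that distort the interactions? Each patient supplies both kinds of skin, so any general effect of age or sex on expression is shared across that patient's biopsies and largely absorbed by the donor term. To bias an interaction, age or sex would have to alter the gene's response to inflammation and also be associated with genotype at that variant. Autosomal genotypes are essentially independent of both. Chance imbalances among 77 people will nudge individual estimates in either direction, but give no systematic shift across pairs.

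Precision depends mainly on those 77 donors and how many carry the minor allele, with repeat biopsies helping to reduce measurement noise. Expect the loosest estimates for rarer variants, and expect the most extreme coefficients to overstate their effects somewhat if you later rank them.

The straightforward reading holds: your coefficients should be approximately centred on the true differences in allelic effect between the inflammation states you define, with sampling scatter around them, and leaving out age and sex should not materially change that.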